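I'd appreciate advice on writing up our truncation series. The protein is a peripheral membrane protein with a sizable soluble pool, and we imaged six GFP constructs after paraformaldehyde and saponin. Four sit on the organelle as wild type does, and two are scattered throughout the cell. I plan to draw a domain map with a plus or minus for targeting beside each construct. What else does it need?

Replace the pluses and minuses with live measurements. Express each construct near native levels, define the organelle with a separate marker, and report its background-corrected GFP sum as a percentage of the whole cell's, alongside wild type.

Your four positives could be mostly cytosolic proteins whose unbound molecules washed away. The two negatives don't exclude that, and they may themselves have lost genuine localization during preparation. These effects aren't consistent across labs, so compare all six live and processed. Until then, mark each domain's role as unresolved.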